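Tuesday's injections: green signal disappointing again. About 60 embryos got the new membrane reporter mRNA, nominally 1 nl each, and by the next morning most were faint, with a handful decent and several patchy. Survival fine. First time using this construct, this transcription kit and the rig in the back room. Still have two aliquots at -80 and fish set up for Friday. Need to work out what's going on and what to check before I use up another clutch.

My best bet is delivery, since patchy embryos and a few decent ones suggest variable volume or late injection on an unfamiliar rig. Before Friday I'll calibrate drops in oil (1 nl is about 124 µm across) and check the back pressure.

Next is the RNA. I'll check one aliquot's concentration and run it on a denaturing gel, remaking it if smeared. I also need to confirm that the kit includes capping and that the transcript gets a poly(A) tail.

On Friday I'll inject into the cell at the one-cell stage, co-injecting a proven red mRNA, at the current dose and double. If both colours are faint or patchy together, it's delivery. Good red with weak green means RNA or construct, so I'll remake it with our old kit and sequence the plasmid.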